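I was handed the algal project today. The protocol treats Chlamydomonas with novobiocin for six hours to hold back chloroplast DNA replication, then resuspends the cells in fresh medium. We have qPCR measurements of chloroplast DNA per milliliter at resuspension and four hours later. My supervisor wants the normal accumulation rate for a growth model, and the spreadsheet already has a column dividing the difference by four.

That quick division would understate the normal rate if the cells spent part of those hours still suppressed. I know when the medium changed, but two points cannot tell me when replication resumed. Vector cDNA synthesis can remain inhibited after nevirapine is taken away. That is thin evidence for algae and another drug, so I need to check directly.

I will grow one culture without drug, give one the six-hour treatment, and keep a third in drug to reveal leakage. All get the same spins and lighting. I will sample at resuspension, every hour and again tomorrow, and scale everything to a single untreated value. Then I can see whether the released culture regains the untreated slope. I should be ready for a shallow start, and I have no grounds to count on a compensating burst.

If it lags, I will try extra washes and a shorter exposure. Any lag or nonrecovering fraction I fit must also predict a treatment schedule left out of the fit. Meanwhile, the growth model should get its rate from untreated cells.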